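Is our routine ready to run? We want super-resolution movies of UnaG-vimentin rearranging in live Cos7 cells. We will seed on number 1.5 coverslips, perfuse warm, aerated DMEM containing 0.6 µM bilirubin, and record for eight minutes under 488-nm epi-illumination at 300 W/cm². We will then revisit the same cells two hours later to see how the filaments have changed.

Best answer: Consider what continuous aeration does under such a strong beam. A supply that keeps cells comfortable in the dark also feeds light-driven oxidation, which can shorten a label's emission and injure its surroundings.

Your perfusion keeps oxygen high throughout the exposure. Many UnaG flashes will be too faint to find, leaving gaps in the filaments, and prolonged illumination freezes cell movement. The network could look both broken and falsely stable.

Switch to glucose oxidase and catalase with bilirubin. You might expect this to abolish switching that depends on oxidation, but in practice the off-rate just drops about fivefold, and each event yields more photons. Cos7 cells survive for over three hours after as much as 15 minutes at your intensity. Fewer reactive oxygen species are the probable reason, though survival doesn't establish normal physiology.

Make phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8, since the oxidase produces acid. Add 560 µg/mL oxidase, 400 µg/mL catalase and your bilirubin just before use, and image in a generous volume without aeration. Return the cells to growth medium for the wait, and check their internal movement against unilluminated neighbours.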